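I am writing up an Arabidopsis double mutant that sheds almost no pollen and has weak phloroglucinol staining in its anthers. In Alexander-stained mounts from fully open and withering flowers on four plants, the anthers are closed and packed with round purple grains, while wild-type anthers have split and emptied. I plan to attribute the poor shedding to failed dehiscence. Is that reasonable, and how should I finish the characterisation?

Yes, it is. That conclusion is unsafe when it rests on weak staining and scarce shed pollen alone, since pale anthers can open normally and contain aborted grains. Your anthers are still closed when the flowers wither, and they are full of grains with cytoplasm. You have observed failed dehiscence directly, so proceed with the usual characterisation.

1. Quantify the phenotype from your existing mounts. Score anthers as closed, partly open or fully open, and report the proportions beside wild type at the same flower age. Treat each plant as one biological replicate.

2. Locate the step that fails. Section anthers at stages 11 to 13 from at least three plants per genotype and stain with toluidine blue. The septum normally opens at stage 12 and the stomium at stage 13. Note which stays intact and whether the endothecium develops its thickened bands.

3. Describe the wall. Clear anthers and image the endothecium by confocal microscopy, exciting at 405 nm and collecting at 420–530 nm with the same settings for both genotypes. Low fluorescence together with weak staining supports reduced lignin deposition. Normal fluorescence suggests a compositional change, which would take chemical analysis to prove. The dehiscence finding stands either way.

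4. Test the trapped pollen if you want to call it functional. Open anthers with a fine needle, check for three nuclei with DAPI, and germinate grains in vitro alongside wild-type pollen.

5. Complete the crosses if you also discuss seed set. Put wild-type pollen on mutant pistils to check female fertility, and use manually freed mutant pollen on emasculated wild-type flowers to see whether it sires seed.

You can already write, "Mutant anthers fail to dehisce and retain their pollen, accounting for the low pollen release." Show the closed, filled anthers beside the wild type as the main evidence, and present the wall observations as a possible mechanism.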